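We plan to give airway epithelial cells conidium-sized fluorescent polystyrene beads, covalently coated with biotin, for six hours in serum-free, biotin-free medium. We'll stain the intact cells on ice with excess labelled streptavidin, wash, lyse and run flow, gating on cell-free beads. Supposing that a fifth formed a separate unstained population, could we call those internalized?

You'd be inferring entry from a failure to stain, so I first ask whether the target could fade while staying outside. Living targets can, when their surroundings change what they make or display. Aspergillus conidia on epithelial cells can take up little calcofluor, probably because germination is arrested, and cell-free controls then make them seem engulfed.

That requires a particle with a physiology to suppress. Yours is plastic, and its biotin is attached chemically, so beads from cell-free wells are a fair reference. A distinct negative population has its ordinary meaning, which is that the cells shielded those beads from streptavidin. Keep your gate, and report that about a fifth of the cell-associated beads were internalized.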